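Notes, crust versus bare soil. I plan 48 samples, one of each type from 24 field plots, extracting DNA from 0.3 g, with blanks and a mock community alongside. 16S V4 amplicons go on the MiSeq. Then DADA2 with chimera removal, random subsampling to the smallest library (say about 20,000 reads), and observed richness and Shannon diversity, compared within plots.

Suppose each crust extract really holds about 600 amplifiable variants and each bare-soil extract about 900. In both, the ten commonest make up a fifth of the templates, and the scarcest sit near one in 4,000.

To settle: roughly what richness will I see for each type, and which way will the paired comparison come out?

My first worry is whether 20,000 reads can reach the scarce variants. One present at 1 in 4,000 should get five reads, so its chance of being missed in a random draw is under 1%. Outside the top ten, the average variant gets about 27 reads in crust and 18 in bare soil. Even if every rare variant sat at the floor, sampling alone would lose only a handful. Depth would have to fall to a few thousand reads to compress the difference badly.

Next I wonder whether DADA2 suits this material. It was benchmarked largely on mock communities and relatively simple samples, and it relies on each real sequence appearing repeatedly without errors. Soil often breaks that assumption, because its long tail of singletons gets discarded and richness then follows depth. But these extracts have no such tail. A five-read variant should usually supply three or four perfect copies, and more in larger libraries, since denoising precedes subsampling. Some will still drop out or be absorbed into abundant close relatives, costing perhaps 5 to 15%, and somewhat more in bare soil than in crust. To erase the gap, bare soil would have to lose a third of its variants while crust lost none, which is implausible.

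I might also expect dominant cyanobacteria to swallow the crust reads, but the ten commonest variants take only a fifth in both types, so that doesn't apply.

I therefore expect observed richness close to, and a little below, the true values: roughly 530 to 590 for crust and 750 to 860 for bare soil. The paired comparison should clearly favour bare soil, by roughly 220 to 290 variants. Shannon diversity should also be higher in bare soil, by roughly 0.3 natural-log units if the tails are similarly even. The plan works as it stands.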